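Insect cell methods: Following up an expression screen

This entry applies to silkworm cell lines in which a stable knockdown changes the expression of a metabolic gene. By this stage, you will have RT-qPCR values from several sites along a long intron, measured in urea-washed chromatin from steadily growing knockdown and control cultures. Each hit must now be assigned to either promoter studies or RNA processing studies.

Flat chromatin ratios are usually assigned to initiation, but retained, slowly degraded lariats can add enough 3' signal to hide faster splicing. Typical long mammalian introns probably escape this, but check insects.

1. Measure the same sites in total RNA, where the lariat fraction f equals 1.
2. Inspect the calibrated total control first. A downward slope means degradation (kd) outpaces elongation (v), so an upward knockdown/control total ratio suggests slower splicing.
3. Fit both fractions with S(x) = F[(L − x)/v + 1/ks + fx/kd], for position x and length L. Estimating chromatin's f helps separate initiation (F) from splicing (ks).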